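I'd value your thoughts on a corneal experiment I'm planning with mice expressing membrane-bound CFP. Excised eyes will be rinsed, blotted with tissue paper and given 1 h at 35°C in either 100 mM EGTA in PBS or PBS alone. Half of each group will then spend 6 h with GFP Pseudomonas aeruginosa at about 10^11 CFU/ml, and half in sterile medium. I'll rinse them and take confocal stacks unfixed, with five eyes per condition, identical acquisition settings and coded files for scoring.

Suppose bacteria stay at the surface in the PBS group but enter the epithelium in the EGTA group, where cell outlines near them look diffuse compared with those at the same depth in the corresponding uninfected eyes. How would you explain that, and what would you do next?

Let's draw the four groups and ask what each comparison isolates. Blotting disturbs the surface barrier, and EGTA removes the calcium that junctions need, opening routes between cells. Could those treatments blur the membrane label themselves? They could, but our uninfected EGTA eyes share the blotting, chelation, incubation time and imaging depth. Treatment alone therefore cannot explain extra blurring near bacteria.

Could it be optical? GFP can leak into the CFP channel, but that should mainly add bacterium-shaped spots, and scattering should dim everything beneath a cluster. Neither readily mimics loss of whole cell outlines, and sequential acquisition with a GFP-only sample gives us an easy check.

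Our best explanation is that EGTA weakens a barrier that survives blotting, and the entering bacteria then injure or reorganise nearby cell membranes, plausibly through type III secretion. Diffuse CFP alone does not establish cell death. Next we would add a membrane-impermeant nuclear dye such as propidium iodide and image over time, to see whether bacteria arrive before outlines blur. We would also compare a type III secretion mutant with its parent, scoring cells beside similar bacterial numbers at matched depths so that reduced entry is not mistaken for reduced damage.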